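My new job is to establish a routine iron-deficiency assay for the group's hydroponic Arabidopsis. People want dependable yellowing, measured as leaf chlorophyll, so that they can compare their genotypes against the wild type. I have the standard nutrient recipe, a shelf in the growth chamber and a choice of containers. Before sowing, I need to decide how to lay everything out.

My first instinct is to pack plants together so that they use up stray iron. But they would also be dividing up the manganese and zinc. Iron starvation switches on IRT1, which imports both, and their build-up seems to aggravate chlorosis. Packing would weaken the very symptom I want.

So I should budget each metal as concentration × volume ÷ plant number. I will start at 400 ml for a single plant, with 100 ml as my fallback if the shelf fills. More replicates will mean more vessels. Manganese and zinc stay at normal Hoagland levels, sulphate stays sufficient, and every genotype and iron-fed control gets the same volume and renewal schedule.

For the readout, I will soak discs from leaves formed after transfer in pure acetone, away from light. I convert absorbances to µg/ml with 7.05 × A661.6 + 18.09 × A644.8, then scale by extract volume over disc area.

The supporting evidence is narrow, so I will measure chlorophyll at several densities before fixing the protocol.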